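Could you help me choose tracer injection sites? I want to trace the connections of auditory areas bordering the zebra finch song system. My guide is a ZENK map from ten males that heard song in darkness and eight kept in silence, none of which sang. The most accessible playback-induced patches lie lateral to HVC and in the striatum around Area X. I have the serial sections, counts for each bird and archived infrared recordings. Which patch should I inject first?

Hold the injections until you have scored those recordings. Both patches are places where hopping induces ZENK, and playback provokes hopping even in the dark. You could trace a movement circuit perfectly and publish it as auditory.

1. Have a blinded scorer tally hops, steps and wing movements from an hour before each session through its end.
2. Derive a stillness limit from resting controls without consulting the expression data. Apply it to both groups, require wakefulness, and document who drops out.
3. Rebuild the map from qualifying birds, measuring the HVC shelf separately from the tissue lateral to HVC. Examine movers separately.
4. Replenish the sample if needed. Perhaps half your listeners or more will fail, but that estimate is weakly supported, so use your own retained fraction p. To gain k still listeners, run about k/p more.

Inject where still listeners exceed still controls. The HVC shelf and RA cup are likely candidates. A patch found only in movers is movement-associated and should come off your list. Keep deposits small and verify their placement, because these territories can be tens of micrometers apart.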